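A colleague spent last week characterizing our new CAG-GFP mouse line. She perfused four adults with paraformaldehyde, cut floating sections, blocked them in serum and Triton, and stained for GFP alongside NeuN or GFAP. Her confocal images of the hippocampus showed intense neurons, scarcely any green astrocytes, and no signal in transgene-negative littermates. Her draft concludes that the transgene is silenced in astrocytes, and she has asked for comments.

The conclusion is premature. Fixation can leave expressing astrocytes poorly stained, probably by masking GFP, and neither intense neurons nor blank littermates exclude that. She should repeat the stain on adjacent sections, heating one set before blocking in 0.1 M Tris, pH 8.0, with 50 mM glycine (80°C, 15 minutes). With identical imaging and littermate tissue in both sets, she should compare the percentage of GFAP cells showing GFP. A rise with clean controls means she should heat throughout. The benefit is not widely established, so if nothing changes, her original protocol can stand.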